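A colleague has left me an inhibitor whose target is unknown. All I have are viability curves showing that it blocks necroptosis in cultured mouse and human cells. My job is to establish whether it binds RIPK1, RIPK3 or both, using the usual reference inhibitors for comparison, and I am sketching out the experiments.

For each assay, I need to ask whether a known binder would register. In a cellular thermal shift assay, RIPK1 passes that test, with Nec-1s for mouse and GSK′481 for human. RIPK3 fails it. Potent as GSK′872 is, I expect its curve to track vehicle in both species, so a dual inhibitor could pass for RIPK1-selective.

I will therefore build the project on purified kinase domains from both species. I will record SYPRO Orange melts with threefold dilutions from 30 µM, fit melting temperatures and subtract vehicle. Here, 30 µM GSK′872 should stabilize RIPK3. Next comes a four-hour ADP-detection assay with 10 µM ATP and either 10 nM RIPK3 or 200 nM RIPK1, taking 1 µM GSK′872 as complete RIPK3 inhibition. No shift and no inhibition, with responding controls, would mean that the domain is probably spared.

Cells will serve to confirm RIPK1 engagement. Other ligands might shift cellular RIPK3, and the evidence is sparse, so I may look anyway, but only a reproducible shift would count.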